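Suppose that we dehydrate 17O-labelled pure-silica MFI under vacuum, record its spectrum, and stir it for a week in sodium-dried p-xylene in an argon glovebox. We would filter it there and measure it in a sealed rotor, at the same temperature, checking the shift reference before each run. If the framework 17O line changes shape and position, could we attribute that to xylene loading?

Best answer: Field drift is the obvious worry, but referencing each run takes care of it.

Long contact between a labelled solid and a liquid also brings isotope exchange to mind, since atoms can be replaced while a structure stays intact. In liquid water, even hydrophobic silica zeolites lose label this way, as their Si–O–Si bonds break and re-form. That process needs water to react with the bonds and supply replacement oxygen.

Your sample has no such supply. Xylene contains no oxygen, both it and the zeolite are dried, and the handling is under argon. There is nothing for the label to trade with, however long you stir. Go ahead with the ordinary before-and-after comparison, and read a reproducible change as the framework's response to taking up xylene.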